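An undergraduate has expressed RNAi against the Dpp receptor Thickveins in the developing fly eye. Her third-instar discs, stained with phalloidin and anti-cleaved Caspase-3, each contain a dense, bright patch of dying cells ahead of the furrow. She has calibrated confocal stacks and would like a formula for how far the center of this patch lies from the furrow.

Most people would threshold the existing stain and average the pixel positions, and that works here. Caspase-3 can underreport death in normal discs, where Dcp-1 is worth checking in one's own controls, although its results vary among labs. Her patch, however, follows reduced Dpp signaling, and such induced death labels well.

Each positive pixel represents an equal area of the patch, so each receives equal weight. For N pixels at distances d₁ through dₙ from the furrow, the mean distance is therefore Σd/N. She should keep one threshold, convert to micrometers and report a value for each disc.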